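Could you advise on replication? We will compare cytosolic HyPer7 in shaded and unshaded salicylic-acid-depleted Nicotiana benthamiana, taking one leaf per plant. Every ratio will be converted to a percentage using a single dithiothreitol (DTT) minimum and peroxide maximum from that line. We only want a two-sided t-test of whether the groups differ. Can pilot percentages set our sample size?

Non-independent leaves would be the usual concern, but you take only one per plant.

Your scale does rely on a reference that the biology can shift, which distorts comparisons when groups receive different shifts. DTT can oxidise HyPer7 in this line, so calibrating it separately from wild type could create a false difference.

Here, however, every reading has the same number subtracted and is divided by the same span. The difference between means and the standard deviation rescale together, leaving your test unchanged even if the minimum is wrong.

So use the pilot as usual. Divide the smallest difference of interest by the pooled standard deviation, both on the pilot's scale. If that comes to one, allow about 17 plants per group for 80% power at the 5% level.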